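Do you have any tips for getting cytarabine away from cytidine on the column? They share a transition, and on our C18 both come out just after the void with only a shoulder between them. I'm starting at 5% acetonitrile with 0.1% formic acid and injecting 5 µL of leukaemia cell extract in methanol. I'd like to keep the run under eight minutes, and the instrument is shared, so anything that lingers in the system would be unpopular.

Start with the methanol injection and the 5% acetonitrile, since both leave these very polar compounds almost unretained.

1. Dry the extract and reconstitute in water or mobile phase A, then inject 2 µL. This lets both compounds focus at the column head.
2. Use a C18 that tolerates fully aqueous conditions, such as HSS T3, since conventional ones can dewet. On 100 × 2.1 mm at 0.3 mL/min, try 0% organic for two minutes, ramp to 20% methanol by four, flush briefly at 90%, and re-equilibrate for three minutes. Keep the column near 25 °C.
3. If they still overlap, replace the formic acid with 5 to 10 mM ammonium acetate at about pH 6. Both have a pKa near 4.2, so they become neutral and retain better.

If that fails, try a PFP column for different selectivity, or amide HILIC with the sample in at least 80% acetonitrile. Porous graphitic carbon also separates these isomers, though retention can drift. Skip ion-pairing reagents such as HFBA, which linger.

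Inject each standard alone to assign the peaks, then check resolution in untreated extract spiked at your lowest cytarabine level, because endogenous cytidine may dwarf it. Labelled cytarabine makes a useful retention marker and internal standard, and tetrahydrouridine at harvest limits deamination.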